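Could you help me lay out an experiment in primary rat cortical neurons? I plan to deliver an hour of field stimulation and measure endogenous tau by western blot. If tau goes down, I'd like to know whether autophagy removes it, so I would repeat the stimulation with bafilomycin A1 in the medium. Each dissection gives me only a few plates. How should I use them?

Spend your first plates on finding out whether bafilomycin works while the neurons are being stimulated. In bafilomycin-treated SH-SY5Y cells, stimulation can bring LC3-II down to about vehicle level, erasing the evidence of a block. Neurons may behave differently, but resting wells cannot tell you.

Set up four groups: vehicle and bafilomycin, each with stimulation and with an identically handled sham. Leave the drug in throughout, and stimulate in the final hour of exposure. Lyse everything as the pulses stop, as a precaution against markers rebuilding. Blot for tau and LC3-II, then work out how far the drug raises LC3-II above the matching vehicle in each pair.

If the sham pair shows no clear rise, fix the drug or assay. If the rise is clearly smaller with stimulation, exclude cell damage and try a different dose, then another way of blocking autophagy, retesting each because either may fail.

If bafilomycin abolishes the tau loss, conclude that lysosomes are involved. If tau still falls, count that against autophagy only when LC3-II rises clearly, and at least as much with stimulation as with sham.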